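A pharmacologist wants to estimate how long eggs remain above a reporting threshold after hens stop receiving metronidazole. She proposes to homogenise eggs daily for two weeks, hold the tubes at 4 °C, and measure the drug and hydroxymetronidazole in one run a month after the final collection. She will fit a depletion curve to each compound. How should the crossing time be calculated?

Every tube will spend at least a month in the fridge before anyone measures it. That typically removes over half the drug and about three quarters of the metabolite, so the curve would combine depletion in the hen with loss in storage.

Suppose the concentration at laying is C(t) = C₀ exp(−kt). It reaches threshold L at:

T = ln(C₀/L)/k.

The assay instead sees f × C(t), where f is the surviving fraction. Even if f were identical in every tube, the apparent crossing would be:

T′ = T − ln(1/f)/k.

With one quarter surviving, the eggs seem to clear two half-lives early. In practice, the older tubes also wait longer, which distorts the slope, and late, weak samples can become undetectable. Average losses are too unreliable to supply f.

She must therefore keep f near one. Prompt freezing at −20 °C holds both compounds stable for a month, so she should move the run to within a month of the first collection. Any sample refrigerated for weeks gives only a minimum if positive, is inconclusive if negative, and stays out of the fit. She should calculate T from the promptly frozen samples.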